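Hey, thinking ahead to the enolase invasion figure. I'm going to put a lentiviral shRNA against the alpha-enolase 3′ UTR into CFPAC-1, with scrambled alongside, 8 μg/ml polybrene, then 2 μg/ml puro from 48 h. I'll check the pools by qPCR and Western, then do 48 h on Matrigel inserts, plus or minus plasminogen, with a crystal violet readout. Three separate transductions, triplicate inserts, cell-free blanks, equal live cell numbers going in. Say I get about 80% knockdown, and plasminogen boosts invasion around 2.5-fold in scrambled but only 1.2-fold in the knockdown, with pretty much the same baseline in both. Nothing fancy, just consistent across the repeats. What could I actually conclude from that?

My first thought is whether the handling could produce this pattern. Polybrene alters surface charge, and virus and puromycin stress cells, but both pools get them and the polybrene is long gone by the assay. Crystal violet stains Matrigel a little, but the blanks cover that. Slower glycolysis or growth could lower the signal, yet either should also lower the baseline, which hasn't moved.

Then I wonder about the hairpin silencing other genes, which scrambled and repeat transductions wouldn't reveal. To mislead me, it would have to remove most of the plasminogen response while sparing basal invasion, perhaps by hitting urokinase or its receptor. That is possible, but much less likely than an effect of losing 80% of a known plasminogen-binding protein.

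So I'd conclude that alpha-enolase knockdown largely removes plasminogen-stimulated invasion in CFPAC-1, with the increase falling from 150% to 20%, while leaving basal invasion intact. The likeliest reading is that these cells need alpha-enolase for most of that response. It fits a surface receptor role, though I haven't measured binding or plasmin generation. I'd make the figure on that basis, noting the single hairpin. Rescue with the coding sequence, which escapes your hairpin, would confirm the attribution.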